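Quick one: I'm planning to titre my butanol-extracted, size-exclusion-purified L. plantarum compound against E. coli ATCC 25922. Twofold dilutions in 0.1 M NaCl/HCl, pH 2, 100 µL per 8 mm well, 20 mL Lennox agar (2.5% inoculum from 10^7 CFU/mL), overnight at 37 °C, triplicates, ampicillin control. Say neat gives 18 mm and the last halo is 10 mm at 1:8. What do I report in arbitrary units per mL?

Let's first ask whether the diluent could make that last halo, since every well gets pH 2 acid and ampicillin tells us nothing about that. We have roughly 10 mM HCl, so 100 µL delivers about 1 µmol. To mislead us, it would have to keep the surrounding agar below roughly pH 4.5 while the lawn grows. But within hours it spreads through a millilitre or so of agar, where tryptone and yeast extract can absorb it, and E. coli tolerates a brief acid dip.

We also have a check built in. The 1:16 well holds essentially the same acid and salt but gives no halo, so the diluent alone cannot explain the 10 mm zone. A diluent-only well would document that.

Now we take the reciprocal of the highest inhibitory dilution and divide by the volume loaded, giving 8 divided by 0.1 mL. The 18 mm diameter doesn't enter the calculation.

We report 80 AU/mL against E. coli ATCC 25922, stating the diluent, the 100 µL load and the endpoint of a 10 mm halo including the 8 mm well. With twofold steps, the actual threshold lies between 80 and 160 AU/mL.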